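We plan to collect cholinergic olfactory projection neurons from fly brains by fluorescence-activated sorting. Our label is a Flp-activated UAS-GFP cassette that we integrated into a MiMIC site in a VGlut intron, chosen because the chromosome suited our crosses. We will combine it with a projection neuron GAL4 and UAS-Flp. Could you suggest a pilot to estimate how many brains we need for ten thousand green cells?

Check the insertion first, because your yield could be zero. A UAS reporter within VGlut can stay dark in cholinergic cells despite GAL4 and Flp, perhaps through silencing of the host locus. The evidence is limited, so image a few brains before booking the sorter.

Alongside them, test the cassette with nSyb-GAL4 and UAS-Flp, and your driver and Flp with a proven reporter. If only your intended pairing is dark, the stock works but is unsuitable here. Switch to a reporter at a permissive landing site, then measure yield per brain.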